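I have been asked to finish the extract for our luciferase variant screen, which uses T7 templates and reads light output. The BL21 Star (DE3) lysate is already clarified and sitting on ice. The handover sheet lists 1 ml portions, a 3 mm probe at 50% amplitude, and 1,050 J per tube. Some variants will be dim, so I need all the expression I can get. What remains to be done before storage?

Most people would freeze it now, since this strain usually needs no run-off incubation. But that rule holds near 540 J/ml, and my tubes received almost twice as much. At that energy, extract loses activity and run-off becomes useful. I will therefore give the supernatant an hour at 37°C, repeat the clarifying spin, and flash-freeze what stays in solution. I cannot count on full recovery, and the evidence covers few proteins, so I will compare luciferase output against a few directly frozen aliquots. Next time I will plan energy and incubation together.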